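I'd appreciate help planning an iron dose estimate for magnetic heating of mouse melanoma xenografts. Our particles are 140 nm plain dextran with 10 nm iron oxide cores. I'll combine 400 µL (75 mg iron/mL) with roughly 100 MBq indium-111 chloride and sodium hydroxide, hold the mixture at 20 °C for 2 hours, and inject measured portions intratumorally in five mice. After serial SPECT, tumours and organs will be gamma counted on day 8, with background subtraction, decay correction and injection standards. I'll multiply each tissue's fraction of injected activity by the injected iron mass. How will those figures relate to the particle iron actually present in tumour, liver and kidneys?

Chelator-free labelling depends on indium becoming firmly bound to the iron oxide cores beneath the dextran. That process is driven by heat, typically around 80 to 120 °C. Plain dextran has no strong chelating groups, so after 2 hours at 20 °C I would expect much of the indium to remain unbound, loosely adsorbed or, with the added base, present as hydroxide. You describe no purification, so all of this will be injected.

The particles and the label will then separate. Particles of 140 nm should largely stay in the tumour, with some reaching lymph nodes, liver and spleen. Loose indium will be picked up by transferrin and other ligands and carried to the liver, kidneys and marrow. Injection standards and decay correction will give you accurate indium fractions, but cannot make them represent iron.

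Your figures will therefore probably underestimate tumour iron and greatly overestimate kidney iron, since intact particles are far too large to be filtered. Liver iron will probably be overestimated too, although that signal will mix real particles with escaped indium. No single correction factor will fix this.

Label at about 90 °C instead, challenge with DTPA or EDTA, and remove loose indium by size exclusion or magnetic separation. Confirm purity and serum stability before injecting, measure the iron in the purified dose, and check some tissues by elemental iron analysis against uninjected controls.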